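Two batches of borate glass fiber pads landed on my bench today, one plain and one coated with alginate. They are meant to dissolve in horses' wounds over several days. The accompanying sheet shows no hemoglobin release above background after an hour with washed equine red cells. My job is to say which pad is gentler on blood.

These pads dissolve for days, so an early tie could conceal substantial, unequal damage later. I don't know whether this glass causes delayed lysis as some bone ceramics can, but I can check. I need triplicates harvested at one hour and others at 24, with identical pad mass and suspension volume. Saline negatives, water-lysed positives and pad-only blanks will incubate alongside each set to account for aging cells and debris. After blank subtraction, hemoglobin absorbance gives percent hemolysis as 100 × (pad − negative)/(positive − negative). I'll report both harvests and rank the pads on the second.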